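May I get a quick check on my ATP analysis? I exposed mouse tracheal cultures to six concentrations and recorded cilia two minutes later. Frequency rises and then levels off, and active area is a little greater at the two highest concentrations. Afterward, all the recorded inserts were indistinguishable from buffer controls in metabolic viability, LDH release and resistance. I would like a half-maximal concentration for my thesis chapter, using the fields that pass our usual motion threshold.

Fit frequency against log ATP concentration across the whole series, using your usual threshold and a visual check for beating. Extra motion at high doses is untrustworthy when those doses kill cells, since dead tissue can inflate both video readouts. Your independent assays show that the recorded cultures stayed healthy, so the rise can be taken as stimulation.

Average the passing fields within each insert, normalize to buffer controls from the same run, and use a four-parameter logistic model. Report the EC50 with its confidence interval, and show active area alongside.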